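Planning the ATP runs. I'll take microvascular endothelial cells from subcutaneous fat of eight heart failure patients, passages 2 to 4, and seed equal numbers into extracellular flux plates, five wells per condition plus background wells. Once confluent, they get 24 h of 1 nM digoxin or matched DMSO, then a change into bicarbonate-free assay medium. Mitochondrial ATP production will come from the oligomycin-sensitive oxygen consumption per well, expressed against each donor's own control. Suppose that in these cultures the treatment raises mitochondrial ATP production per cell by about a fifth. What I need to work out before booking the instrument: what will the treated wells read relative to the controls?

Your per-well reading is the rate per cell multiplied by the number of cells, so the main question is whether digoxin changes that number. It can kill cells by inhibiting the sodium pump, and senescent cells can be especially sensitive. Losing about 17% would cancel a 20% rise. However, 1 nM is around therapeutic plasma levels and well below the tens of nanomolar or more usually needed for killing. Treating at confluence for only 24 hours also leaves little room for differences in growth. A nuclear count after the run would confirm this.

The effect could also fade after the medium change, but digoxin leaves the human pump slowly, and adaptations built up over a day are unlikely to vanish during an hour or so of equilibration. You can keep digoxin and DMSO in the assay medium to maintain exposure.

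Expect the treated wells to read about 1.2 times each donor's control in oligomycin-sensitive oxygen consumption, and therefore in calculated mitochondrial ATP production. For example, a control value of 50 pmol oxygen per minute would become about 60. Total oxygen consumption may rise by a smaller percentage because it includes proton leak and non-mitochondrial consumption.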